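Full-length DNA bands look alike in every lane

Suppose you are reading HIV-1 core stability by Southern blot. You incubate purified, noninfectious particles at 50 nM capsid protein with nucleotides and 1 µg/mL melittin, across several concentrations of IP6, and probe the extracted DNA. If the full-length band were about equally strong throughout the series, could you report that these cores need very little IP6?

Check the melittin dose before reporting this. Late products can be made with no IP6 at all when melittin is below about 2.5 µg/mL. Strong bands at 1 µg/mL therefore do not establish an unusually stable capsid, and extending the IP6 series downward will not settle the matter.

Repeat the reactions at 1, 2.5 and 10 µg/mL melittin. For each, load a sample made with 40 µM IP6 beside one made without it. Keep the particle input constant, incubate for 16 hours at 37°C, and use an unsaturated exposure. Include a lane without melittin and a lane without dNTPs, the latter to identify plasmid or other preexisting DNA.

Inspect the 10 µg/mL pair first, as this is the most promising correction at your particle concentration. You are looking for a strong band with IP6 and a distinctly fainter one without it. Rerun the IP6 series at a dose that shows this contrast, and base your report on that blot.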